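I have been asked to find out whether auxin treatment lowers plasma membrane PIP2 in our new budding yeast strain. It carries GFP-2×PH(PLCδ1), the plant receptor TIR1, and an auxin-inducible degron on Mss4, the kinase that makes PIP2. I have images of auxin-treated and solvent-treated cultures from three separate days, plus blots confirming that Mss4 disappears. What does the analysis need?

A hasty verdict that these images cannot answer the question would confuse losing a lipid with covering it. I would worry if the compound worked by binding PIP2, because the probe can stay put, probably by outcompeting it. Then I would first lower PIP2 partway with a weak enzyme. But auxin here removes Mss4, so synthesis stops while turnover continues, and nothing has to compete with the probe. I will score membrane labeling in over 100 cells per culture, compare auxin with solvent for each day, and read a drop as reduced PIP2.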